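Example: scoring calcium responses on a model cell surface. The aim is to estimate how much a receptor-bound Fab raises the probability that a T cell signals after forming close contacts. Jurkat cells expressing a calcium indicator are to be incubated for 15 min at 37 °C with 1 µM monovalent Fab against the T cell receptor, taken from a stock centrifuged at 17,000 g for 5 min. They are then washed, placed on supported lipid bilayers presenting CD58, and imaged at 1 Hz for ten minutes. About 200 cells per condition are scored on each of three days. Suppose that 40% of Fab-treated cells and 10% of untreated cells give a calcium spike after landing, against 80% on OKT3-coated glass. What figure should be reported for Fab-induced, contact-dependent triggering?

A brief spin at 17,000 g clears large aggregates but leaves any soluble Fab dimers, which could crosslink receptors without a surface contact. To account for this result, however, they would have to produce spikes after landing in an extra three cells out of ten. Trace dimers must compete with a large excess of monomer, and free material is washed away. Any crosslinking would also begin during the 15 minutes at 37 °C, so the initial calcium response should largely be over before imaging. Fresh spikes that follow landing are much better explained by contact.

The untreated cells supply the background on the same bilayer, so report an increase of 30 percentage points, from 10% to 40%, which is a fourfold rise in the probability of signalling within ten minutes. Calculate the difference for each day and give the mean and spread across the three days. The 80% response on OKT3 confirms that most cells can signal, and belongs alongside the result as the positive control.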